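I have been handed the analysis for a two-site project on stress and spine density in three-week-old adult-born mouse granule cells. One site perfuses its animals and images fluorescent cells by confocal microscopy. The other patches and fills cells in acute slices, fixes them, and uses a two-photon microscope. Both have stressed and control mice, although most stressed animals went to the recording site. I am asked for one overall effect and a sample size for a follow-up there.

My first impulse is to merge the spreadsheets, but the sites handle living tissue differently. Young granule cells filled in slices can yield only a little over half the perfused density, even with a strong signal. I cannot borrow the expectation of extra spines from unpatched CA1 neurons. With most stressed mice at the recording site, pooling could manufacture a stress deficit.

I will match dendritic layers, check label brightness between groups, average by mouse and calculate stressed divided by control at each site. A roughly proportional preparation effect should cancel. If the ratios agree, I can average their logarithms, weighted by inverse variance, and convert back.

For the follow-up, I need the smaller absolute difference expected in fills. Perfused difference × 0.56 is a starting guess, but its support is slim. Our filled control mean divided by our perfused control mean is more relevant, although it also includes microscope and site differences. To check those, I will ask the recording site to image some perfused controls of its own.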